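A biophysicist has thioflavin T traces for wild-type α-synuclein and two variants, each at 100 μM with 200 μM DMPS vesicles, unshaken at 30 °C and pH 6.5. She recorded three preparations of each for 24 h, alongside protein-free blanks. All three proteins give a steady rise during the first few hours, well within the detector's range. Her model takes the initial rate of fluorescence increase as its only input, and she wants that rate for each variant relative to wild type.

The required recording time follows from how the signal arises. With sufficient dye and a linear detector, fluorescence is approximately

F(t) = B(t) + q₁M₁(t) + q₂M₂(t) + …,

where B is background, each M is the mass of one fibril form, and each q is its brightness per unit mass.

Later terms matter when variants are ranked by their eventual signal. On DMPS, a slow variant can appear settled for 200–300 h and then exceed wild type 50-fold, so that question needs at least 400 h of recording. This model, however, uses only the initial rate, and every protein has already supplied a measurable one. Material formed weeks later contributes nothing to those first hours. The ordinary slope analysis is appropriate, and the 24 h records are sufficient.

While the first form dominates, subtracting background leaves

S(t) = F(t) − B(t) ≈ q₁M₁(t).

Early on, little soluble protein has been consumed, and mass grows at a nearly constant rate v. Hence

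S(t) ≈ a + st, with s = q₁v.

This gives the procedure.

1. Subtract the mean blank from each trace at every time point.

2. Exclude readings taken while the plate was reaching temperature.

3. Fit a straight line to the early linear region, choosing it by the same rule for every well. Shorten the window if the residuals curve.

4. Average the well slopes within each preparation, then calculate each protein's mean and standard error across preparations.

5. Calculate R = s(variant)/s(wild type). For independent means with small errors, the relative standard error of R is approximately the square root of the sum of their squared relative standard errors.

She should report R with its fitting window as a relative initial rate of fluorescence increase, since s includes brightness as well as mass growth. It can then go directly into her model.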